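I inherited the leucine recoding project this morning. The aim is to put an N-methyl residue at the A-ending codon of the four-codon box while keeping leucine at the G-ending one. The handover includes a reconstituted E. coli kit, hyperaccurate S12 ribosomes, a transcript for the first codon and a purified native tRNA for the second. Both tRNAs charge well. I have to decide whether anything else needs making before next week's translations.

I need a second transcript, because these partners are unevenly matched. The native tRNA could beat my weaker transcript at the A-ending codon despite mispairing. The S12 ribosomes would stop an anticodon G opposite that A, but this rival has C, which they tolerate. I will therefore transcribe both readers and keep the ribosomes. Little is known about individual hybrid mixtures, so I will check by pooling equal amounts charged with different leucine isotopologues, translating each codon separately without recharging, and calculating each label's fraction of the overlap-corrected peptide signal.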